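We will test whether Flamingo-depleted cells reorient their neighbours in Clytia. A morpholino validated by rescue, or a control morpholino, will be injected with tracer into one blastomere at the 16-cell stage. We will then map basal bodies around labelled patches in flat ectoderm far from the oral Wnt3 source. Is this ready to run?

Off-target activity is the obvious objection, and the rescue answers it. A subtler question with any introduced patch is whether its delivery produces the effect, much as empty lipid carriers can, for unknown reasons, multiply cultured blood progenitors. In Clytia, an incompletely integrated graft, bulging as a rosette within a ring of elongated cells, can act as an aboral pole and redirect distant cells. Grafts therefore need scoring in three dimensions.

Your patches, however, grow in place from an injected cell and lie in flat tissue. There is no transplant to integrate, and the control matches the injection. Go ahead as written. At that distance Wnt3 should not mask the effect, so look for reversal on each patch's aboral side, with normal oral and lateral neighbours.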